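When a signal changes, how do you know what moved it? Raman microscopists follow liquid crystal molecules turning in an electric field by watching a spectral peak. But switching also alters the refractive index and distorts the focus, so the peak changes for optical reasons too, exaggerating differences between depths.

Cell biologists estimate cell number from the conversion of resazurin into a fluorescent product. In hormone-deprived prostate cancer cells, anti-androgens can brighten wells that have gained no cells, apparently because each cell converts more dye. The mechanisms are unrelated, yet both interventions reach the signal by a second route.

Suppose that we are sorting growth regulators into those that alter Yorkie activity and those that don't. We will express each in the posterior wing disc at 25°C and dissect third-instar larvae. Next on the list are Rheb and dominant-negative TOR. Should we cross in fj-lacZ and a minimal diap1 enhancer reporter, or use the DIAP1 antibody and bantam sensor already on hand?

Both constructs change a cell's whole economy, and DIAP1 and bantam lie several steps beyond Yorkie. Anything that alters those steps gets credited to the regulator upstream. Here TOR is our electric field, and the two products are our dye. Rheb lowers both, so we would file it as a Yorkie inhibitor.

Yet Yorkie shows no detectable loss of activity. DIAP1 seems to fall after transcription, and since both products oppose apoptosis, one death-promoting response might explain their agreement.

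So make the crosses, and confirm with Yorkie knockdown that the reporters can fall. If readouts conflict, measure enhancer occupancy by chromatin immunoprecipitation, allowing 150–200 discs per genotype. Score dominant-negative TOR by transcription as well, because TOR inhibition makes pouch Yorkie more nuclear and less phosphorylated while its target binding and output decline.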